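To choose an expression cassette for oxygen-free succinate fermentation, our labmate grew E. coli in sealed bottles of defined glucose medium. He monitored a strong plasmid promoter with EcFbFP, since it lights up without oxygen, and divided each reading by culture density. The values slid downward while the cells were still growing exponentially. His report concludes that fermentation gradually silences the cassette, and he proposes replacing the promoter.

Replace the reporter with iLOV and validate it before touching the promoter. EcFbFP made in large amounts in minimal medium can yield a downward curve with transcription unchanged. Glucose gives a milder drift than glycerol, but does not remove it. Degradation explains part of this, while limited flavin remains a hypothesis.

The first stage belongs in air, where YFP can mature. He should grow otherwise identical iLOV and YFP strains in his glucose medium, reading iLOV at 450 nm excitation and 495 nm emission. After deducting the fluorescence/OD of a nonexpressing culture, he should plot the log of each corrected ratio against time during exponential growth. Matching slopes support using iLOV. If they differ, he needs a reporter or conditions that bring them together.

The second stage returns to the bottles. iLOV glows anaerobically, but its quantitative accuracy there is not established, so he should measure reporter mRNA at several of the same time points. If iLOV and its transcript both fall, he has grounds for changing the cassette. A steady transcript argues for keeping it.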